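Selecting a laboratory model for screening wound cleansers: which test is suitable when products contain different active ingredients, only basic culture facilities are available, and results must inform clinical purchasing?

Use a quantitative suspension time-kill test based on EN 13727, with added peptides and protein to represent wound exudate. It needs only tubes, pipettes, agar and an incubator, and compares different chemistries at realistic contact times. Avoid ranking by inhibition zones or MICs, since zones depend on diffusion and both methods involve prolonged contact with media that inactivate some agents.

Mix eight parts product as supplied with one part protein and one part bacterial suspension at 1.5 to 5 x 10^8 CFU/mL. Use final bovine albumin levels of 0.3 g/L (clean) and 3 g/L plus 3 mL/L sheep erythrocytes (dirty). Start with S. aureus ATCC 6538 and P. aeruginosa ATCC 15442 at 20 °C, sampling at 1, 5 and 15 minutes. Include saline and your current cleanser, and run everything on three separate days.

The clean load can greatly flatter dilute chlorine rinses, probably because it is low in the peptides that consume chlorine in exudate, while the dirty load can understate their activity. So also run the clean load with bacteria suspended in broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2) instead of diluent. This approximates acute exudate better, but validation is limited, so check the shortlist in pooled, sterile-filtered exudate if available, or serum as a rougher substitute.

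Validate neutralisation for every product, because carryover can make a weak cleanser look excellent. Sodium thiosulfate suits chlorine and iodine, while polysorbate 80 with lecithin and saponin is a usual starting point for polyhexanide, octenidine and chlorhexidine. Both neutraliser alone and neutralised product should recover at least half of a small inoculum. If that fails, use membrane filtration with rinsing.

Set the acceptance criterion beforehand. A 5 log reduction is the usual bactericidal benchmark, and it matters most under a realistic load at the contact time staff actually allow. Differences of around half a log should rarely decide a purchase. Saline and surfactant-only cleansers work by physical removal, so poor killing does not make them failures.

If the products are for chronic wounds, test the shortlist against 24 to 48 hour biofilms on coupons or in microplates, using viable counts because crystal violet also stains dead material. Porcine skin explants are better when activity on tissue is the main question.

These tests can exclude weak antiseptics but cannot predict healing, so base the final purchase also on clinical evidence, tissue tolerance, shelf life after opening and cost per treatment.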